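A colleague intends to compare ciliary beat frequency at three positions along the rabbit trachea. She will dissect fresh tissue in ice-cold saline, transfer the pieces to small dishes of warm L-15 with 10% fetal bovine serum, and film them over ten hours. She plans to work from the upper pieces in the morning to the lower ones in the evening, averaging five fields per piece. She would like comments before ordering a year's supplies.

The medium is a sound reference, but she may not need a year's supply. Fresh mouse trachea keeps its frequency for twelve hours in two warm salts with glucose, comparably to complete medium and without its cost or undefined ingredients. That evidence is preliminary and limited to frequency in mice, so rabbit tissue needs a check.

Saline alone is a poor substitute. In mouse trachea, it stops beating within six hours when warm and immediately costs about 40% of beating cells when cold. I would revise the plan as follows.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. Glucose belongs in any session longer than two hours.
2. Dissect in the holding solution, dropping the cold saline.
3. Hold at 37.5 °C without added CO₂, and image at that temperature in about 100 µL. Avoid large volumes, perfusion and heavy washing. The tissue may be supplying calcium, magnesium and buffer, although this is unconfirmed.
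4. Begin by splitting tissue from several rabbits between the recipe and L-15 with serum, using neighboring pieces from each position.
5. Before and after a full ten hours, measure frequency, count beating cells, and track 1 µm beads for ten seconds at 30 frames per second. Damaged tissue can retain scattered cells that beat normally but move no fluid. Flow slows by twelve hours even in complete medium, so compare the baths at equal times.
6. Film all three positions from each rabbit close together in time. Mouse frequency rises roughly a third over six to twelve hours in either bath, and similar drift here could create a false gradient along the trachea.

The pilot will expose a large shortfall, though it will not explain one. If the recipe is consistently worse, she should order the medium. If both halves stay healthy and match, she should run the project in salts and glucose.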